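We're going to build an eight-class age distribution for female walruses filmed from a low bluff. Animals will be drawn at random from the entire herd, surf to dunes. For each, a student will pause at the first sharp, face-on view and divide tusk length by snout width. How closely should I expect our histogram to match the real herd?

Most people would ask about youngsters crowding near the water, but your herd-wide draw covers that.

I'd look at stopping on the first acceptable view. A picture flattens away whatever part of a length runs toward the viewer, and with nothing to compare it against, you rarely notice the loss. A walrus can be perfectly face-on with her chin raised. With the tusk 25 degrees off, a ratio of 1.00 becomes 0.91, and she goes from 10–15 years to 6–9.

Expect a histogram shifted toward youth, with some older females padding the middle classes. Good-looking frames foreshorten tusks often enough that about a third of eight-class assignments may change on remeasurement, by a class or occasionally two. Only around 5% change with three classes. The direction is solid, though those rates rest on thin evidence.

Have the student keep going past the first pause, examine about 40 seconds each way, and measure the frame where the tusk is squarest to the camera. Failing that, present 0–2, 3–5 and 6+ years, and note the likely underestimate of age.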